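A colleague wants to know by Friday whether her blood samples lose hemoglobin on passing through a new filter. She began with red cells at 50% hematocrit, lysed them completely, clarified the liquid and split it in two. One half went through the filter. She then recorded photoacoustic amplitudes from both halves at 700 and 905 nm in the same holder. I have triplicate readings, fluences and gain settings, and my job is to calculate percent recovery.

Can I treat a lower signal as less hemoglobin? That reading goes wrong when concentrated samples differ in how many of their cells are intact. Lysis then lowers near-infrared amplitude even though the hemoglobin is all still there. Here, however, the material was completely lysed and clarified before it was split. Both halves are cell-free solutions, and the filter has no cells to break. The ordinary concentration comparison applies.

I'll divide each amplitude by its fluence and gain, then solve Pi = εHb(λi)·a + εHbO2(λi)·b at the two wavelengths using tabulated extinction coefficients. The sum a + b gives relative hemoglobin concentration and allows for any change in oxygenation during filtering. Recovery by concentration is 100 times the filtered sum divided by the unfiltered sum.

I'll report that figure with the uncertainty from the triplicates. If she wants recovery by mass, I'll multiply by the ratio of collected to loaded volume. A shortfall beyond measurement error can be reported as hemoglobin lost in filtration.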